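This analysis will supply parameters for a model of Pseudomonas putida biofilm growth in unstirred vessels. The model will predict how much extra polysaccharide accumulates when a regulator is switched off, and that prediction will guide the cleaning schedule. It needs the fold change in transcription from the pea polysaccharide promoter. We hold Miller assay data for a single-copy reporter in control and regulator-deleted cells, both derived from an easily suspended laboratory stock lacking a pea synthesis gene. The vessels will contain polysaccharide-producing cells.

The regulatory parameter will come from new measurements in matrix-intact strains. The existing ratio may reflect an interaction between the two deletions, which can make a negligible effect appear about twofold and would carry into every prediction. Evidence for this is confined to one Vibrio regulator and promoter, so we will test it here.

Intact and deficient pairs will be grown together, unstirred, in the vessels' medium and at their temperature. Whole cultures will be dispersed before OD600 and debris-corrected activity are measured, with protein checks for persistent clumps.

We will set the parameter to R = mutant activity/wild-type activity in the intact pair, report the absolute difference, and propagate the confidence interval of R through the model. If R is close to one, the model will contain no substantial regulation of this promoter.

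The deficient pair will serve to test the interaction term in a two-way ANOVA on log activity. Its data will inform the model only if both backgrounds agree closely. A nonsignificant term with a wide interval will not count as agreement.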